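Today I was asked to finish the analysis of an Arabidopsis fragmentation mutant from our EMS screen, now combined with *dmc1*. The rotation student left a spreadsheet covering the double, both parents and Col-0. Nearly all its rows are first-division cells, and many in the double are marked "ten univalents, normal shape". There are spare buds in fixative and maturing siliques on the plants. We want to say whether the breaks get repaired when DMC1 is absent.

A spreadsheet like this arises because first-division figures are easy to recognise, while anaphase II is brief and takes searching. So nearly every row describes chromosomes whose sisters were still bound together. A snapped chromatid could have earned "normal shape", probably by staying stuck to its partner.

I therefore need the spare buds. I will hunt for anaphase II and early telophase II until I have around 50 cells for each genotype from several plants, filing metaphase II elsewhere. For each cell I will log fragments and bridges, without mistaking missegregated whole chromosomes for pieces. Then I will divide fragmented cells by total cells, plant by plant and stage by stage, and set the double beside both parents. I cannot predict the gap between divisions for this allele, so I must measure it.

The siliques give me a cross-check, since full rescue should yield about as much seed as *dmc1*. I will write "repaired" only if I can show that breaks form and the late cells resemble *dmc1*. If nearly all contain fragments, I will report that the phenotype is milder but the repair defect persists.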